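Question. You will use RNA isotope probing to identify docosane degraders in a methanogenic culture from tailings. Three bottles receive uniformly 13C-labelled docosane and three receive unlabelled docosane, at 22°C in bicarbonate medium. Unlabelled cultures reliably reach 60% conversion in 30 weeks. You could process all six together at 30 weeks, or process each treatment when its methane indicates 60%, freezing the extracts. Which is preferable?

Model answer. The 30 weeks is reliable only for the condition in which it was measured. Applied elsewhere, such a cutoff can turn a lower speed into an apparent inability. Gene transfer into Impatiens buds illustrates this: the standard two or three days with the delivering bacterium achieve little, whereas six work.

If the labelled cultures are slower, a joint harvest will understate incorporation and miss true degraders, while comparing communities at different stages. There are grounds for suspicion, because methanogenic cultures can take many extra weeks on fully labelled hexadecane, despite a small ordinary isotope effect. That delay is unexplained and may not extend to docosane.

Choose the second option, whose methane curves will also reveal any delay. Correct them using substrate-free bottles, allow up to 60 weeks, and harvest each treatment at 60%. Should monitoring become impossible, take controls near 27, 30 and 35 weeks and labelled bottles near 32, 42 and 51, then match them by measured conversion.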